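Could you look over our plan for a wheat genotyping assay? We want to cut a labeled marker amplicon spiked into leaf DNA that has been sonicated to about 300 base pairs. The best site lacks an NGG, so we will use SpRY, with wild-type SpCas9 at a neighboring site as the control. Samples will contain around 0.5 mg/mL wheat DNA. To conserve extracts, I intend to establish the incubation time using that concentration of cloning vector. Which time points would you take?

First titrate the sonicated wheat DNA itself, because vector at equal mass may greatly understate its effect. Near your intended load, SpRY could give no visible product. Your control could start briskly and then stall with most of the amplicon intact.

1. Prepare 0, 0.01, 0.05, 0.2 and 0.5 mg/mL wheat DNA, each premixed with amplicon. If you still want vector standards, run them as a separate series.
2. Add ribonucleoprotein whose active fraction you have measured from the endpoint of a one-to-one reaction with target.
3. Stop aliquots at 10 and 30 seconds, then at 1, 3, 10, 30 and 120 minutes.
4. Plot cut amplicon over total amplicon, and fit one or two exponentials with unconstrained amplitudes. Judge conditions on yield as well as speed, without rescaling to the final sample.
5. Adopt a DNA load at which both enzymes give clear product. If SpRY stays flat, use less extract before trying longer times.

My expectations rest on sheared salmon DNA and a single plasmid, so wheat may behave differently. This series will tell you by how much.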